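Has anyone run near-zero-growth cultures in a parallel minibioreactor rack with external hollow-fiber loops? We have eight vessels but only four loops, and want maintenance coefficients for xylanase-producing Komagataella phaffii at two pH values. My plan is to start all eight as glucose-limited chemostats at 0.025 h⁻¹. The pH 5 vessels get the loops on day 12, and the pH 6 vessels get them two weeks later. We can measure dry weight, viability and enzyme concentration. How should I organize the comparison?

The usual practice is to treat any chemostat past five volume changes as ready whenever needed, but that rule only describes replacement of the medium. It does not establish how cells will adapt once they are retained. Your groups would switch after about seven and sixteen volume changes, calculated as dilution rate times hours. In recombinant K. phaffii, even one extra week at this rate can roughly double subsequent maintenance and reduce viability and yield, despite adding few generations. An external loop does not remove that history, which you could mistake for a pH effect.

1. Choose a narrow switching window around day 12, with a firm upper limit, and confirm steady state within it.

2. Run two rounds of four vessels, each with two vessels per pH. Time the second inoculation backward from when the loops will be clean and sterile. If that date is uncertain, inoculate later.

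3. Analyze any vessel that overruns separately, provisionally expecting higher maintenance and poorer survival.

4. Estimate maintenance, mS, from each vessel's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Glucose uptake qS and production qP are per viable biomass, μ is growth rate, and YXS and YPS are maximum biomass and product yields. Follow viability throughout and model death, because the fibers hold back dead cells too. Include the loop in your culture volume.

5. Build a reference from slow chemostats at each pH. Regress qS − qP/YPS against μ over sliding sets of three dilution rates, and use the parameters where they settle. Neglecting death and production, the viable plateau is perfusion rate times feed glucose concentration divided by mS, so doubling maintenance halves it. If a vessel falls short, review its switch time, fiber integrity and feed delivery.

The evidence is too thin to predict the effect of a two-week wait or identify an ideal switch day. If you need more flexibility, first compare replicates at two durations at one pH.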